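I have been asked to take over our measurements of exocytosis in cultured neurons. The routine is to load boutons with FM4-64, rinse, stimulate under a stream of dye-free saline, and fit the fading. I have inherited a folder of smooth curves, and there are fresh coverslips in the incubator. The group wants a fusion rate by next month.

What must be true for fading to equal fusion? Each vesicle has to shed its dye before being retrieved. But FM4-64 comes off membranes slowly, and our stream only carries away what has already come off. If half stays behind, I will report half the real rate, however smooth the curve looks.

So I need new recordings with a cyclodextrin scavenger. I will start with 1 mM Captisol in the wash and keep it running, with glutamate receptor blockers, through the baseline and every train. The trains matter most, because that is when vesicular dye is exposed.

I will drop runs whose baseline falls more than about 1.5% per minute, end with 100 seconds at 20 Hz, subtract the remainder, and normalize to baseline. Then I will divide each window's loss rate by its starting fluorescence, fitting one exponential only if that value holds steady.

Other groups have had mixed results, so I should compare FM4-64 alone, FM4-64 with Captisol, and quicker-leaving FM2-10 with Captisol. If FM2-10 is fastest, my clearance still needs work.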